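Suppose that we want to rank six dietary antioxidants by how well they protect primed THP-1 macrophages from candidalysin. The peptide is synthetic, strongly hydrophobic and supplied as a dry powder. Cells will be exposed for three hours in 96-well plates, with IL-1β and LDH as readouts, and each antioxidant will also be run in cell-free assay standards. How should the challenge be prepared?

Antioxidants can interfere with colour assays, but the cell-free standards will reveal that.

The open decision is how to get a water-avoiding solid into an aqueous culture. Whatever fails to dissolve is partly withheld from the dose, and becomes something that a phagocyte can swallow and react to.

Candidalysin reconstituted in water can be largely a suspension of microparticles. It then looks too weak, and can elicit NLRP3-dependent IL-1β, probably through engulfment. An antioxidant might top our ranking merely by damping a response to particles. Laboratories differ on this, so the preparation needs checking.

Dissolve the powder directly in neat DMSO at 1 mM, using 302 µL per mg of net peptide. Make a DMSO series at 100 times the final doses, dilute each 1:50 in serum-free medium, and add 50 µL to wells containing 50 µL. Match the resulting 1% DMSO in controls, and confirm that the cells tolerate it. Pilot 0.1–10 µM, expecting to choose a dose on the rising part of the curve at about 1 µM or below. Before ranking anything, inspect the working dilutions at 200× beside vehicle. They should contain no microparticles.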